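A hasty reader, seeing equal numbers of stress granules, might decide that the androgen receptor does nothing for these RNA-protein clusters. In prostate cancer cells treated with a receptor blocker, knockdown actually delays their assembly. Heavy chemical stress obscures this, probably by overwhelming the need for support, and late sampling lets the cells catch up. In general, a response pushed to its limit says little about the things that help it along.

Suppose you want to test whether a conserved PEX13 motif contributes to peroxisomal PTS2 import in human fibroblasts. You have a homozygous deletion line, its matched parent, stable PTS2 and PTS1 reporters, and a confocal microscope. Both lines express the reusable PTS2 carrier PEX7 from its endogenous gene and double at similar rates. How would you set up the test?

Simple imaging would offer the cells just one, possibly very easy, challenge, and impaired cells can finish an easy task as completely as healthy ones.

| Granule assay | Import assay |
|---|---|
| Heavy stress | Possibly excess PEX7 |
| Receptor knockdown | Motif deletion |
| Equal granule counts | Equal cargo accumulation |
| Milder stress | Less carrier |

The likely error is to overlook the motif's contribution. Native Pex7 does hide such a defect in yeast, but whether fibroblasts have a similar reserve needs testing. Also, the adjustment here is to a cellular protein, so its level must be measured.

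If the mutant looks normal, lower PEX7 before calling the motif dispensable. Titrate a knockdown to a low level at which the parent still imports, without assuming that yeast's tenfold margin applies. Match levels by immunoblot and compare again. A hidden contribution should reduce PTS2 import while sparing PTS1. Separately, fractionate undepleted cells and look for PEX7 retained with the mutant's organelles.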